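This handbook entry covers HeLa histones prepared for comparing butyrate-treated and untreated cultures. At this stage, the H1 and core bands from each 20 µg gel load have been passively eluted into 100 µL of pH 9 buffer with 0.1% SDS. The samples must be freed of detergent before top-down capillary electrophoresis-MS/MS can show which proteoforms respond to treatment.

The eluate's alkaline pH matters most. Here, acetone precipitation risks missing H1 and adding +98 Da satellites, even when done cold and quickly.

1. Add 33 µL of 100% (w/v) trichloroacetic acid, because about 25% precipitates both linker and core histones.
2. Ice for 30 minutes, then spin cold at 10,000 × g for 10 minutes to collect them.
3. Wash twice with cold acetone, which should be less risky after acidification.
4. Dry completely before redissolving, so acetone never meets base.
5. Confirm that a processed standard shows H1 without new satellites, since validation is sparse.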